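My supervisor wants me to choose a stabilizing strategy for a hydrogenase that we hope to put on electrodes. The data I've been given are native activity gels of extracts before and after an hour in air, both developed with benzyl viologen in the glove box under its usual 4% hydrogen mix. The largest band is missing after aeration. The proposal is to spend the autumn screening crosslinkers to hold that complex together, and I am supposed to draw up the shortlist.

The aerated enzyme was stained with only 4% hydrogen, and that catches my eye. Oxidized [NiFe] enzymes use hydrogen for reactivation as well as turnover. At 0.8 mM per atmosphere, this one had about 30 µM. An intact complex could stay blank under those conditions, in which case crosslinkers would address the wrong problem.

Before ordering anything, I'll rerun both extracts and a deletion control at equal loads on cold, anoxic gels. I'll seal one gel in anoxic buffer with 1 mM benzyl viologen, flush with 100% H2 at our vented station, and photograph it under that gas until nothing new develops. A twin with the same dye and timing will stay in box gas. I need that comparison because the evidence comes from a single enzyme and the mechanism is unsettled.

If pure hydrogen brings the band back, I'll investigate reactivation at the pressure our electrodes will see. If it doesn't, I'll check lane slices by mass spectrometry. The crosslinker screen is justified only if the subunits have actually shifted.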